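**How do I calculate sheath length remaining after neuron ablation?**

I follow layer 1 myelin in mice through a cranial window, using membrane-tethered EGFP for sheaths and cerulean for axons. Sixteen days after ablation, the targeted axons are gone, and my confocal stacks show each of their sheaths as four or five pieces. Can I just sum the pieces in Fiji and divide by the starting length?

That would probably overstate the loss. Those pieces may be connected by thin, dim membrane that confocal can miss and two-photon can reveal.

Run the series with two-photon excitation, using 950 nm to avoid exciting cerulean. Optimize detection on sheaths already lacking axons. Measure pieces and connections together, leaving out only lost ends and signal-free gaps over about 1.5 µm, then divide by starting length.

Support for this is qualitative, so check some damaged and healthy sheaths in both modes during one session. Report your current sums as likely lower bounds.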